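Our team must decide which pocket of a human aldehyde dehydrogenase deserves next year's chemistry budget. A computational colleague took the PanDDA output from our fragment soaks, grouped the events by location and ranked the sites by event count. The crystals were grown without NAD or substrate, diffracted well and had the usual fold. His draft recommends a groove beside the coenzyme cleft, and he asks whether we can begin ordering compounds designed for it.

Event counts measure how often density departs from the average across crystals, and moving protein contributes just as bound fragments do. The favored groove borders an empty cofactor site, where loops may adopt different positions in different crystals. Good resolution and a normal fold do not exclude that, so the ranking could be directing the budget toward disorder.

Hold the order. Inspect the groove's events for convincing fragment shapes, and look for similar events in solvent-only datasets. Unless that background proves clean, repeat the screen on enzyme co-crystallized with saturating NAD, starting at 5 mM and omitting substrates and inhibitors. This applies even to a survey of all sites, provided the NAD pocket itself is not required.

The evidence for this remedy is sparse, so first confirm that NAD stays bound during soaking and that a pilot with about 40 solvent-only crystals lacks recurring loop events. Then rank pockets by inspected, modeled ligands. Test activity separately, because a pocket that binds fragments may not offer a way to inhibit the enzyme.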